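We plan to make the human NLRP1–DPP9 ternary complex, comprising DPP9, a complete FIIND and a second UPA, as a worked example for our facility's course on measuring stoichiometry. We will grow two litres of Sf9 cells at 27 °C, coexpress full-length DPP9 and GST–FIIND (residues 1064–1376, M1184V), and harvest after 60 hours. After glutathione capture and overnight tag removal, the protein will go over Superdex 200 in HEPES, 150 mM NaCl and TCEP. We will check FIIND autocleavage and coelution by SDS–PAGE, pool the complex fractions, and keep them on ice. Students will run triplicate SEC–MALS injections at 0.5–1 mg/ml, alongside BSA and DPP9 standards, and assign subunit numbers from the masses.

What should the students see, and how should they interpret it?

As written, the exercise risks measuring little more than DPP9 itself. The complex needs two UPAs for each ZU5, while your construct makes them in equal numbers, so what would release the extra copy? No step is designed to do that.

Only experiments can reveal how much that matters, and the evidence so far is limited. Autocleaved FIIND tends to remain assembled, even when cleavage is efficient. It accompanies DPP9 through preparative gel filtration but mostly dissociates in the dilute analytical run, leaving a dimer near 200 kDa and some free FIIND.

Supply UPA from a third construct, with SUMO attached directly to residue 1213. Endogenous proteases should then uncover the N-terminus that enters DPP9's active site. Since findings are mixed across laboratories, check SEC–MALS with and without this construct before teaching. If a UPA-dependent leading peak appears at roughly 250–265 kDa, have students fit it separately and interpret it as probably one FIIND plus one free UPA bound per dimer.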